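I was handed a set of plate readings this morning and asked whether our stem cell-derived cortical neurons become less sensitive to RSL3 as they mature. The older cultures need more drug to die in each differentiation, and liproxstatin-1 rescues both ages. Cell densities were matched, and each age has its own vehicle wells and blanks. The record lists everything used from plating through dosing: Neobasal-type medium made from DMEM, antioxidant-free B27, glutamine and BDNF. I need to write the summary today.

A hasty summary could wrongly blame the older neurons' survival on the medium. That concern applies when β-mercaptoethanol or a similar additive is present at dosing, since thiols can conceal RSL3 killing despite antioxidant-free B27. Labs disagree about that effect, so I would check both conditions if one were included. This recipe has no such additive at either age, so I can proceed normally. I'll normalize each age to its controls, fit the curves, compare log EC50s across differentiations, and report lower sensitivity in the older cultures under these conditions.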